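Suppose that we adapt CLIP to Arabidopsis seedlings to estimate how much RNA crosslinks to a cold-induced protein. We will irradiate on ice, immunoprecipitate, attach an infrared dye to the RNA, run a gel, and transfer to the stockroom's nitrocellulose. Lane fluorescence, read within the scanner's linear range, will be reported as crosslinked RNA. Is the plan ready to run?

Saturation is the usual worry, but the linear readings dispose of it. Less secure is the assumption that a material lets one component through untouched. Porous solids have enormous surfaces, and can hold molecules that nobody meant them to hold. Wipes used to collect salmon mucus keep back an immune protein that gauze releases, probably by binding it.

The mucus assay measures the liquid and reads low. We measure the solid, so any free RNA left there would exaggerate crosslinking.

In standard CLIP, some nitrocellulose products do retain non-crosslinked RNA, for unknown reasons. It supplies about 8% of the signal, and sometimes 20% or more, with products low in contaminating RNA not necessarily better. Sequencing enrichment usually survives this, but our result is the brightness itself.

Those figures may not hold for seedlings, so the plan needs an equal mass of unirradiated tissue in an adjacent lane. Divide its background-corrected signal by the irradiated lane's to estimate the UV-independent share. If that exceeds about a fifth, split both samples across two membrane products and see whether it falls.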